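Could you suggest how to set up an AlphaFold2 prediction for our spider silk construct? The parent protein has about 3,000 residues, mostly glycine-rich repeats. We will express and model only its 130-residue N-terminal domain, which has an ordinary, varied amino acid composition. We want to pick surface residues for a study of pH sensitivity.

Silk does bring to mind a difficulty with repetitive queries. Searches can leave low-complexity stretches nearly unaligned, probably by suppressing biased matches, and the predictor then tends to draw coil. With ColabFold's default MMseqs2 search, this can hide a candidate fold in silk repeats, which is why those merit a depth check and a Jackhmmer rerun.

That requires low-complexity sequence in the query, however, and yours has none. The search never sees the rest of the parent protein.

Submit the 130 residues to ColabFold with the default search, and generate five models. Inspect pLDDT and predicted aligned error as usual, and choose exposed residues from the confidently modelled parts.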